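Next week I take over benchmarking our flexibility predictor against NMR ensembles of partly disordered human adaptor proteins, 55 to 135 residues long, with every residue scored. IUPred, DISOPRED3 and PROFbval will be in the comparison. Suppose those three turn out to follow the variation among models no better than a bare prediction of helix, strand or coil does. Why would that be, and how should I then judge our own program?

That outcome is what I should expect. On whole chains of this size and type, those three programs do not order residues by flexibility significantly better than predicted coil > strand > helix. A program can correlate positively with the ensembles and still offer no improvement on that rule.

The reason is unsettled. It may be that loops vary more than helices and strands, so recognizing loops is enough to earn a correlation. Or the rule may get most of its score from calling tails and long disordered segments coil. My benchmark won't tell these apart, and I don't need it to. What matters is that our program faces the rule directly.

I'll start by removing anything we trained on. For the remaining sequences, I'll turn PSIPRED's calls into numbers, with 1 for helix, 2 for strand and 3 for coil. To build the target, I'll move a 10-residue window along each ensemble, refit the models at every position, and average each residue's RMSD across its windows.

Each protein then gives me a Spearman correlation for our program and another for the rule. I want the median of their paired differences, a confidence interval for it, and a Wilcoxon signed-rank test. The advice to use this baseline doesn't rest on a direct comparison with controlling for predicted disorder and distance from the ends, so I'll run those controls alongside it.

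I should set the group's expectations as well. CABSflex gets a median of only around 0.7 despite starting from the solved structure, which makes that our working upper reference. FRAGFOLD-IDP and DynaMine clear the rule from sequence at slightly below 0.5.

If we come out clearly ahead, I'll report better ranking of ensemble spread and nothing more, since telling tails from other coil could be enough to win. If we don't, I'll report no advantage, and if the interval is wide I'll collect more ensembles.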